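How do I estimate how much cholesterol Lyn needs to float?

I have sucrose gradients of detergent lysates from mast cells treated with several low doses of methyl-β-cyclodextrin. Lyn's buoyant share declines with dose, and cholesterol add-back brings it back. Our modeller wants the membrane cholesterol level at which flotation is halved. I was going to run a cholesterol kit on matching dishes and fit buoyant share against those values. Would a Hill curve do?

A fitted midpoint would only be a cholesterol threshold if cholesterol drove the shift, and your rescue doesn't establish that. Gentle cyclodextrin treatment can dislodge proteins while phosphatidylcholine and sphingolipids drop and bulk cholesterol reads normal. Loading cholesterol can still reverse the shift, possibly by making up for lost membrane order. Not every lab sees this, so look in your mast cells.

At each dose, collect detergent-free membranes from treated, add-back and time-matched recovery dishes, plus vehicle, in at least three independent experiments. Run your kit, but also measure phosphatidylcholine and sphingolipids by mass spectrometry or calibrated thin-layer chromatography. Normalize to protein, since percentages of total lipid inflate whatever remains, and compute 1 − treated/vehicle for each class.

If only cholesterol declines, and add-back returns it and Lyn to baseline, fit your curve and label the axis as bulk membrane cholesterol. If the others decline too, no choice of curve will separate their contributions. Give your modeller a cyclodextrin dose response, and seek the threshold by reducing cholesterol synthesis instead.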